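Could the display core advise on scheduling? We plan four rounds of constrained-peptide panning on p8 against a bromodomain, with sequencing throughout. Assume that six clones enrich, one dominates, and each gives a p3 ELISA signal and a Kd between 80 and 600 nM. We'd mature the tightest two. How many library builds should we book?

You're letting a binding assay decide which candidates survive, which can mislead when some are too weak to register. A partly working CRISPR defence, for example, can look dead against phage while still rejecting plasmids. With very weak peptide hits, a dominant clone can likewise fail ELISA and SPR yet make the best parent, and it needs extra mapping and loop libraries on p8.

That requires a candidate below the detection limit. All six of yours would be measurable, including the dominant one, and all would work in monovalent display. Book two builds, one for each of your tightest binders, and start maturation directly on p3.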